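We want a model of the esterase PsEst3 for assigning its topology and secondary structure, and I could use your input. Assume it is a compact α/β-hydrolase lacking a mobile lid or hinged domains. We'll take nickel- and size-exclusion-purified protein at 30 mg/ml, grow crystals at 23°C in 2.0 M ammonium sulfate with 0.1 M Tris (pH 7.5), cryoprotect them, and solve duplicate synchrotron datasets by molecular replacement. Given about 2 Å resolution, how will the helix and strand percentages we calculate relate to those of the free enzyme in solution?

Protein crystals are roughly half solvent, and at 2 Å the backbone is defined well enough to assign helices and strands from its hydrogen bonding. Lattice contacts or 2.0 M ammonium sulfate could favour one state of a mobile lid or hinge, but your enzyme has neither. In a compact α/β-hydrolase, packing, salt and cooling mainly affect side chains, surface loops and a few residues at helix ends.

Your percentages should therefore closely match those in solution, within roughly a few percentage points, comparable to the disagreement between assignment programs. The topology will be the same. Run DSSP on the refined models and use those assignments for the free enzyme.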